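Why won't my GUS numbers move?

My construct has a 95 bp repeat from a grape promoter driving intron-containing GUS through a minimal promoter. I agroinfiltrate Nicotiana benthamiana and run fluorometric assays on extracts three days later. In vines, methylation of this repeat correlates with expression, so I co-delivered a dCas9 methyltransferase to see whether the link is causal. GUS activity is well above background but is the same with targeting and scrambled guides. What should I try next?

The usual next move is a stronger methyltransferase or more replicates. Neither will help if the leaf has already methylated your repeat, because there would be almost nothing to add. Push the other way with dCas9 carrying the human TET1 catalytic domain.

Use one guide per patch, covering the middle and both ends, as a poorly placed guide can miss the effect. Run those and scrambled with active TET1, dead TET1 and plain dCas9, comparing within leaves. Also confirm that the minimal promoter and a methylation-independent element stay flat.

Your statistic is R = (targeting/scrambled GUS with active TET1) ÷ (targeting/scrambled GUS with dead TET1). Test whether log R differs from zero over plants. If R is under one, methylation helps the repeat work, and if it is over one, methylation holds it back. Matching shifts with the inactive proteins point to binding.

Host methylation is an inference from just one element, so bisulfite sequence your reporter with both guide types. Low starting methylation sends you back to the methyltransferase, and unchanged methylation makes any null inconclusive. If it starts saturated, try dCas9-MQ1(Q147L) in S. cerevisiae, though a negative there won't rule out a response in plants.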